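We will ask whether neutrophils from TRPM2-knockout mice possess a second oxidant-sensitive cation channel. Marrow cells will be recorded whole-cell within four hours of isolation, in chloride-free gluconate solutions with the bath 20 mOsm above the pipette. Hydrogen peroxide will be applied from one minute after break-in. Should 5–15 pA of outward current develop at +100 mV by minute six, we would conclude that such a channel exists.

Review: This is an argument by elimination, in which one alternative has been discouraged and then counted as impossible. Such measures often leave a fraction of the original activity, enough to explain a modest effect. In yeast, an overproduced "catalytically dead" enzyme can still stop growth, suggesting that catalysis is irrelevant, when the mutant is probably just slightly active.

The alternative dismissed here is LRRC8A-dependent anion current. Although named for its response to swelling, it appears in dialysed neutrophils at your osmotic difference, and over just this period. Gluconate enters through the channel, which registers as outward current. You could thus obtain the predicted result without any second cation channel. Showing that NMDG removes inward current would not identify the outward component either.

Please specify 100 µM NPPB in the bath throughout, with pipette ionic strength near 150 mM and time-matched cells without peroxide. Confirm the block by substituting chloride for bath gluconate, with free divalents and junction potentials accounted for; outward current should not increase. Since NPPB might also inhibit your unknown channel, repeat the peroxide challenge in amphotericin perforated patch, with and without the blocker.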